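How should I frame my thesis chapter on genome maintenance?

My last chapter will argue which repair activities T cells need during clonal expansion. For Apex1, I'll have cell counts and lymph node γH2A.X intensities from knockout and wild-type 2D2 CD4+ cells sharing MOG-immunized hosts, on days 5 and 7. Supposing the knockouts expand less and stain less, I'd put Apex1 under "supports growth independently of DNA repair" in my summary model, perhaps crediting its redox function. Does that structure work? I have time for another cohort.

**Best answer**

That placement treats weak γH2A.X as evidence of intact DNA, and it would send the chapter the wrong way. Normal mouse CD4+ cells become strongly positive when they proliferate. In lymph nodes, Apex1-deleted cells show less signal even as their abasic sites climb to as many as a few thousand per million base pairs. The lesions and poor proliferation come from losing the endonuclease activity rather than the redox activity.

Use the extra cohort to give your model a direct measure of damage.

1. Load congenically marked 2D2 cells with a division dye, and transfer 2 million per genotype into each recipient. Immunize with MOG one day later.
2. On day 4, separate the lymph node cells by genotype and into undivided, 1–2 division and more than 2 division fractions.
3. Quantify abasic sites in each fraction's DNA with an aldehyde-reactive probe. Plot them against division number, pairing genotypes from the same host. This is your central figure.
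4. Measure cleaved caspase-3 and annexin V, so that you can say whether death accompanies the poor expansion.
5. Stain for γH2A.X on days 5 and 7, with naive and activated wild-type controls. Labs don't all see the same direction, so say that in the chapter and test yours. Compare all live cells first, then cells with the same division number and DNA content.

Let that last comparison set your wording. If knockouts match or exceed wild-type overall, report it and leave the reduction out of your model. A deficit that vanishes on matching mainly reflects cycling. One that persists lets you offer reduced signaling as a possibility.

Present lesions first, expansion and survival second, and γH2A.X last. If abasic sites accumulate in your dividing knockouts, place Apex1 among the activities that maintain the genome during clonal expansion, however dim those cells are.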